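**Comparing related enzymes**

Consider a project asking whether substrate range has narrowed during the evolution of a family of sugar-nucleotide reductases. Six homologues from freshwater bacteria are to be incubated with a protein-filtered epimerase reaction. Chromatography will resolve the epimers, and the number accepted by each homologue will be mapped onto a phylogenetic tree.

The tree is only as reliable as the substrate counts, and peak depletion can inflate them. Removal of one epimer by a reductase can lower the others in a filtered mixture, making a specialist resemble a generalist. The effect is known for one *Campylobacter jejuni* epimerase with one filtration protocol. Its frequency elsewhere is unsettled, and some reductases show clear specificity in the mixture anyway.

Score each homologue by what it produces. Begin a time course within five minutes, as a preferred substrate may already be exhausted by then. Use a control lacking reductase to assess products, cofactor turnover and free nucleotide, since comigration and degradation also confuse the count. Test the starting isomer in a reaction to which epimerase is never added. Products found only with the complete mixture indicate use of other epimers but do not identify them. Resolve these, where possible, through product configuration and a restricted mixture made by short exposure to a more selective epimerase.

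Map only product-supported assignments onto the tree, and code unresolved epimers as missing data.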